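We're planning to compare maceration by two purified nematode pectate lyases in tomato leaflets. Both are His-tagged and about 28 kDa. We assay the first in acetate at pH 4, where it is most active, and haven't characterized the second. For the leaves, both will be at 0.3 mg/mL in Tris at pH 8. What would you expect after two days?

One of your contestants will be working far from its best conditions, and a uniform test can hide real capacity that way. Fat cells adapted to 31°C, for instance, can lose their lead in maximal respiration when measured at the customary 37°C, though nobody knows why.

Your pH 8 is that warm assay. Expect little softening from the first enzyme, even if it is the stronger one. The second is unpredictable until profiled.

The buffer's pH can govern whether maceration happens, so this ranking would partly measure suitability to Tris at pH 8. Profile both on polygalacturonate from pH 3.8 to 10, then dialyze each to its own optimum. Recheck activity, equalize protein and calcium, and infiltrate each beside its final dialysate, scoring against that patch from five hours onward.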